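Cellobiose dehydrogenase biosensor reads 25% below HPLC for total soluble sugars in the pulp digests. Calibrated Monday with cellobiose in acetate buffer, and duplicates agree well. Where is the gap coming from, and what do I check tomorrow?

My best bet is that the two methods are measuring different things. HPLC counts all the sugars it resolves, while the sensor reports cellobiose equivalents. Cellobiose dehydrogenase responds well to cellobiose and cellodextrins, but most versions respond poorly to glucose and xylose. Longer oligomers also offer only one reducing end each, so they read low by mass. Good duplicates wouldn't reveal either bias.

The first job tomorrow is to reopen the chromatograms and compare the sensor result with the molar sum of cellobiose and longer cellodextrins. If those roughly agree and the other sugars account for the missing quarter, the sensor is fine. A mock digest of pure sugars in the HPLC proportions would confirm it. If the HPLC preparation includes acid hydrolysis, I need an unhydrolysed sample for this comparison.

If a gap remains, the next suspects are readings above the linear range, matrix suppression and drift since Monday. I'll run a fresh cellobiose standard first, since a low response simply calls for recalibration. Then I'll measure one digest diluted two, five and tenfold in the calibration buffer, at the same pH and temperature. Corrected values that rise with dilution indicate saturation or suppression. To separate them, I'll add a cellobiose spike that roughly doubles the signal while staying within the linear range. Recovery of 90 to 110% clears the matrix, while low recovery calls for more dilution or standard addition. Repeating the standard afterwards will reveal fouling by lignin or extractives.

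Both methods should get the same stopped, filtered aliquot, because active cellulases keep releasing sugar in the autosampler queue. Ten minutes at 95 °C in a capped tube usually stops them.

If composition is the cause, I'll report cellobiose equivalents. A correction factor will only hold for a fixed pulp, enzyme blend and digestion time, so otherwise total sugars stay with HPLC.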